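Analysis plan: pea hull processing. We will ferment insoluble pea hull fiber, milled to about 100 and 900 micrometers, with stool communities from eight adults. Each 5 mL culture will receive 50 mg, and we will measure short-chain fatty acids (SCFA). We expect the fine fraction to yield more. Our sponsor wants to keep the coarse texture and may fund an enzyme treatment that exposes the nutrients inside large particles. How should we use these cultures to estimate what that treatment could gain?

Run inert particle controls before treating the gap between grinds as a gain that enzymes could recover. That forecast assumes the gap comes from nutrient access, but particles may affect fermentation without feeding it. Glass beads modestly raise SCFA in human stool communities grown for 24 hours in minimal medium with 5% glucose, and finer beads raise it more. Results differ between labs, so we will check this in our own cultures.

1. Wash and autoclave glass beads of about 100 and 900 micrometers.
2. Alongside each donor's hull cultures, prepare replicates with fine beads, coarse beads and no beads. Test both sizes at 50 mg per 5 mL, matching the hulls, and at 1.25 g per 5 mL.
3. Give the bead cultures and their bead-free controls identical fermentable carbon. Start with 5% glucose in Bacteroides minimal medium. Also use our own medium, with enough glucose to yield about as much SCFA as the hulls.
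4. Measure SCFA and pH after 24 hours of anaerobic growth at 37°C, and compare within donors.
5. If SCFA rises, test bead-soaked medium with the beads removed. An equal rise points to leaching. No rise suggests that the particles must be present, without establishing why.

Tight replicates with no rise will mean that glass matters little under these conditions, and we will present the gap as a provisional target for the enzymes. A rise only at the high load will leave the question open, since dense, smooth glass can offer much less surface than an equal mass of hulls.

If fine beads beat coarse ones at matched mass, access may explain only part of the gap. We will not subtract the bead effect, because carbon supply and surfaces differ. With that outcome or an open one, we will recommend a small direct test of enzyme-treated coarse hulls before the sponsor commits.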